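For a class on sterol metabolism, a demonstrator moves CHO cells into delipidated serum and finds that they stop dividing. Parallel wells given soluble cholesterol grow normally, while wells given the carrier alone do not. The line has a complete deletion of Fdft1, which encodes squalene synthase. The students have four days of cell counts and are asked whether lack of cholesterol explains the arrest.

Growth can return either because a supplement replaces a missing product or because it lifts the block. The second possibility matters with 25-hydroxycholesterol, whose repression of SREBP-2 target genes can disappear when cholesterol is added. Here the block is a deleted enzyme, and no change in transcription can bring it back. Sterol synthesis therefore stays off in the rescued wells, leaving the supplement as the source. Compare growth rates with the carrier control as usual, and conclude that cholesterol supply limited division.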